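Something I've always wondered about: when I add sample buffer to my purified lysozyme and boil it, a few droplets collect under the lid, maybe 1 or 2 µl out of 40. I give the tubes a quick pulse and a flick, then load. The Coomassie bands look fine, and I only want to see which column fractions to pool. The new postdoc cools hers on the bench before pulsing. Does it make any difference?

No, it makes no difference for what you are doing, so carry on as you are. The droplets are just water that has evaporated and condensed on the cooler lid, while the protein and SDS stay in the bottom. Your pulse and flick return the water and mix it back in. Even if you left it on the lid, 1 or 2 µl out of 40 would concentrate the sample by only about 5% at most, which you would not notice on a Coomassie gel and which would not change the fractions you pool.

Cooling first is a perfectly good habit too. It lets the last of the vapour condense, makes the tubes more comfortable to handle and releases less mercaptoethanol smell, if you use it, when you open them. Liquid at room temperature also pipettes a little more accurately, which is worth a couple of minutes' wait if you ever want to quantify bands. The lysozyme stays denatured in SDS either way. Just do any cooling on the bench, because SDS can precipitate on ice and make the sample awkward to load.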